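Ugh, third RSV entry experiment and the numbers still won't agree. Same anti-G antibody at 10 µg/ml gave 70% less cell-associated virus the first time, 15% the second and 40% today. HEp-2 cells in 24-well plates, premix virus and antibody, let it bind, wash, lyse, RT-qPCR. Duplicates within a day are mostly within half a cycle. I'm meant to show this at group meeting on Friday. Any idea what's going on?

My best bet is day-to-day variation in background or virus input, since your duplicates agree. Bear in mind that 70%, 40% and 15% are only about 1.7, 0.7 and 0.2 cycles, so ordinary noise explains part of the spread.

1. Virus stuck to plastic or left after washing can mask blocking. Add cell-free wells, block with BSA, and standardize on four cold washes with complete aspiration.

2. Stocks contain variable amounts of free RNA, debris and soluble G, which soaks up antibody. Use single-thaw aliquots from one lot, ideally pelleted through sucrose.

3. Cell number and temperature may be drifting. Match confluence, normalize to a housekeeping transcript, and bind for an hour at 4°C to prevent uptake.

4. The antibody may only partly block on HEp-2 cells, where attachment relies heavily on heparan sulfate. Try 1, 10 and 50 µg/ml.

First compare raw virus-only Cq values and stock lots across the runs. Then run one plate in triplicate with that titration, isotype control, cell-free wells and heparin at 100 µg/ml. Weak heparin blocking points to background, whereas strong heparin blocking with a low antibody plateau suggests a real partial effect.

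On Friday, show all three experiments as separate points on a ΔCq axis, and call it a possible partial reduction whose size isn't settled.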